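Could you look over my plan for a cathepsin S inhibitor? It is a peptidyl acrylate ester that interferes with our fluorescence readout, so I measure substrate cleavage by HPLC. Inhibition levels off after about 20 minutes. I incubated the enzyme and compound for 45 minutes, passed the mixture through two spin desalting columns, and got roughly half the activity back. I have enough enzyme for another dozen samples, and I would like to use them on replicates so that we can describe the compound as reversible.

Spend those samples on a longer incubation first. A mild Michael acceptor can shut an enzyme down within minutes by forming a tight complex, yet take hours to bond permanently. Your plateau counts both forms as inhibited. Desalting at 45 minutes may simply have rescued enzyme that had not reacted yet.

1. Incubate enzyme with excess compound for 1 hour and for 12 hours, keeping concentrations, buffer and temperature identical. This comparison matters most. Check that both enzyme and compound survive the longer wait.
2. Give each duration its own vehicle control, aged equally and desalted identically. Otherwise, ageing and column losses will count as inactivation. Include known reversible and irreversible inhibitors at both times.
3. Desalt, add substrate at about five times Km, and quench enough successive HPLC aliquots to reveal any curvature.
4. Use the slope of straight traces. Fit curved ones to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k, where P is product, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant.
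5. Calculate R = vₛ/v(control), using the control of matching age.

If R is substantial and stable, report reversible inhibition over 12 hours. If it drops towards zero, provisionally report slow irreversible inactivation. Negligible recovery at both times means irreversible inhibition on that timescale. State the incubation time with every value.

Twelve hours is a starting point with limited evidence behind it. If R is still falling, add times and use the slope of ln R against incubation time to estimate the wait, assuming first-order loss.

A reversible compound that leaves very slowly can also give low recovery. Look for traces that bend upwards, and check by native mass spectrometry whether an adduct survives desalting and high collision energy. Until you have the longer incubation, leave the mechanism undetermined.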